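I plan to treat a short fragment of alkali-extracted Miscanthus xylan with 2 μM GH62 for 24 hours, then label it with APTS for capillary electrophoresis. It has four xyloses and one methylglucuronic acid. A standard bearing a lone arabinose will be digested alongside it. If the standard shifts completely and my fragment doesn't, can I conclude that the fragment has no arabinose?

Most people would ask about dead enzyme, but your shifted standard would dispose of that.

The weakness is that the control shows the target in just one environment. A reagent can depend on nearby features too, so a negative may mean only that those differ. One antibody to hydroxymethylcytosine, for unknown reasons, binds that DNA base when the opposite strand's cytosine is modified and hardly at all otherwise.

Your fragment has an acidic branch that the standard lacks, and on so short a backbone any arabinose could easily be next door. You might declare it absent when it is merely inaccessible.

Methylglucuronic acid or arabinose on an adjacent xylose can protect an arabinose from GH62 even under your generous conditions, while leaving it open to GH51. This hasn't held in every lab, so check your enzymes on a known crowded substrate too. Then digest a fresh aliquot with GH51. A shift would suggest crowded arabinose. No shift with either enzyme could mean that arabinose is absent or capped by another sugar, so get tandem mass spectrometry or NMR before assigning the structure.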